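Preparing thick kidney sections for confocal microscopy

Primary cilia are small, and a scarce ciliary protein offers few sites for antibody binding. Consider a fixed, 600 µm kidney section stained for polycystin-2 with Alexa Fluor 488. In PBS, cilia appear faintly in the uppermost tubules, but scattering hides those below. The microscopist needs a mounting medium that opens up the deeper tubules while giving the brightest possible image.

A medium affects the dye as well as the transparency of the tissue. The familiar RIMS owes its refractive index to 80-88% w/v iohexol, an iodinated contrast agent that dims Alexa Fluor 488 and other xanthenes. Higher concentrations dim them more. Faster bleaching does not appear to be responsible, so an antifade is unlikely to help.

The remedy is to let other solutes supply part of the index. For 10 mL of OPTIClear, combine 2.0 g N-methylglucamine, 2.05 mL 2,2'-thiodiethanol and just 3.2 g iohexol with a little water. Titrate to pH 7-8 with hydrochloric acid and make up to volume. Agitate the washed section gently in at least three times its volume at 37 °C, for which six hours is usually enough. Image it promptly in the same solution, then store it in PBS, since prolonged immersion weakens the signal.

Even this formulation gives less fluorescence than buffer. Support for it comes chiefly from dye tests and human brain, so verify brightness and usable depth on spare kidney sections at fixed settings.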